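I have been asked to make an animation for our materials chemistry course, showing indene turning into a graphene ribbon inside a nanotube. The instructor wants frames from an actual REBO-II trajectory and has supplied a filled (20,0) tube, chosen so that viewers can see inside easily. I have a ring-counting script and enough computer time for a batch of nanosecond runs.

Default settings would give me a film of tumbling molecules, since bound hydrogen blocks fusion. Making the hydrogen fly off quickly is tempting, but I would probably end up filming a cage. Some must stay to cap the edges and hold the sheet flat.

I'll move only the attractive C–H exponent β, from 1.4344 to 1.54 Å⁻¹, softening the bond from 4.53 to about 3.8 eV. Released hydrogen stays in the box, however cluttered it looks. Each run gets 1 ns at 3000 K and a minimization.

That starting value belongs to an (18,0) tube, so I can't assume it transfers. I'll try 1.50–1.57 in increments of 0.01, with several packings. My pick needs many hexagons, guest atoms averaging roughly 0.7 Å from their best-fit plane, and around three bound hydrogens per ten guest carbons, though these are only guides in my wider tube. Leftover hydrogen-rich pieces call for higher β, and bare curls call for lower.

The caption must say that I tuned the chemistry toward this product, so the film doesn't establish real timing or mechanism.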